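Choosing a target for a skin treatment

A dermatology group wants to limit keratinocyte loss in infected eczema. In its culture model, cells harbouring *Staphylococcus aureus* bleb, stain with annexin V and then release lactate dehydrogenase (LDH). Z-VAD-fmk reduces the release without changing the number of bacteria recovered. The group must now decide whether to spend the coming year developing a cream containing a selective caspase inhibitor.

The investment makes sense only if caspases cause the damage, and these observations leave that open. Z-VAD-fmk has host off-targets, including cathepsins and calpains, but an infected culture also contains bacterial targets. One is staphopain A, a cysteine protease through which cytosolic *S. aureus* promotes blebbing, annexin V staining and lysis. Blocking it could protect cells while leaving early bacterial numbers untouched. A more selective caspase inhibitor might therefore lose the very activity that made the original compound work.

Begin by establishing whether the strain secretes staphopain A. Then measure cleavage of a fluorogenic substrate by the purified enzyme over a range of Z-VAD-fmk concentrations that includes the culture dose. Run vehicle, enzyme-free and E-64 controls, and test the proposed cream ingredient alongside.

Next comes the central experiment. Infect keratinocytes with wild-type, protease-deficient and complemented strains, each with and without drug. Correct every reading by subtracting its matching uninfected control, and calculate:

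Protection = 1 − (corrected drug LDH / corrected vehicle LDH)

Expect that removing the protease may eliminate most lysis at six hours, yet make little difference by ten. Follow the mutant until it produces a usable signal, because a drug cannot visibly prevent death that has not begun. Continued protection then points to a target other than staphopain A. Loss of protection is compatible with either direct inhibition or downstream caspases.

Finally, knock out the candidate caspases, and film infected parental cells to see whether activation comes before rupture. Caspases can switch on late in staphopain-driven death, so activation alone is insufficient.

These controls rest on reasoning, and inhibition of purified enzyme does not reveal how much occurs within a cell. Caspases may still matter. The group should commit to the cream only if independent evidence, especially protection by knockout, supports them as the target.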